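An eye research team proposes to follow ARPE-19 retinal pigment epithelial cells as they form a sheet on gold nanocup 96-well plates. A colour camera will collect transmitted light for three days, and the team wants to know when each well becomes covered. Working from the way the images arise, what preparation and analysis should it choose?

Each pixel records a background plus a change caused by material very near the gold. Write its red-channel intensity as I = b + c + e, where b comes from the plate, coat and medium, c comes from cells and e is noise. Where there are no cells, c is zero, so the mean of those regions estimates b. Subtracting it and averaging over the image leaves roughly the covered fraction multiplied by the mean response of a covered pixel.

Subtraction removes background but cannot supply missing cells. The useful signal depends on how many are seeded and how well they attach, which is why an uncoated, thinly seeded well can disappoint.

With Caco-2 cells, polyethyleneimine (PEI) gives better attachment and a stronger signal than bare gold, poly-L-lysine or collagen IV when each coat is 100 µg/mL. More cell material within the sensing layer is the probable explanation. In that line, 5,000–10,000 cells per well give sparse signals, and 20,000 give a stronger, stable one. Carrying this over to ARPE-19 is unproven, so treat these steps as the place to start.

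1. Add 50 µL of 100 µg/mL PEI per well for two hours at 37°C. Coat the blanks too, since the coat contributes to b.
2. Wash twice with sterile water, as unbound PEI is toxic.
3. Dispense 20,000 cells in 100 µL.
4. Collect readings every quarter of an hour and images hourly for 72 hours, applying the subtraction while cell-free regions remain.
5. Confirm any plateau against the images. Caco-2 levels off near 72 hours, but ARPE-19 may differ, and coverage doesn't establish tight junctions.

Outcomes also differ between laboratories. On plate one, compare PEI with bare gold and the team's usual coating, using triplicates at 10,000 and 20,000 cells for 48 hours. Choose PEI if it lifts both blank-corrected signal and coverage without harming viability.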